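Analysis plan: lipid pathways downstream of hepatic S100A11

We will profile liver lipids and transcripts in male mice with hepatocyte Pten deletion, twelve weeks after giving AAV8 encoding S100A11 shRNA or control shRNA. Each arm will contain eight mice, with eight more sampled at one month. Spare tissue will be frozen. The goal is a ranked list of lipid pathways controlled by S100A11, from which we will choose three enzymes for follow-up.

The customary analysis confirms specificity by qPCR and assigns every difference to S100A11, but this overlooks a second change. In this model, the shRNA partly depletes S100A10 protein from one month onward without lowering its transcript. Brief hepatocyte cultures also miss the loss.

Before ranking pathways, we will therefore run 10 µg of protein from each liver on 15% gels and probe with antibodies that distinguish S100A10 from S100A11. Both proteins and mRNAs will be measured at both harvests, since knockdown can weaken to about half by week ten.

S100A10 silencing has effects of its own, including less diet-induced fibrosis and more tumors in fatty liver. Whether it lowers or raises liver fat differs between laboratories, so we cannot correct our lipid data by assuming a direction.

If S100A10 is reduced, we will first seek an equally effective hairpin that spares it. Failing that, we will profile an S100A10-only knockdown group and an S100A11 knockdown group with S100A10 restored. Pathways will be labeled treatment-responsive in the meantime, and the three enzymes will come from those that still change with S100A10 preserved or replaced.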